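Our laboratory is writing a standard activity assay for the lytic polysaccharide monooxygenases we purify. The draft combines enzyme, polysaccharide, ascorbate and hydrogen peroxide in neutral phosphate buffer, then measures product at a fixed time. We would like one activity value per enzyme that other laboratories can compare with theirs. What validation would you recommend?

Validate the buffer for every enzyme, because sensitivity varies and has scarcely been surveyed. Phosphate can retard copper reduction by about an order of magnitude and promote peroxide-driven inactivation. One endpoint blurs these effects, and impaired reduction diminishes product only if re-reduction limits turnover.

Using MOPS as a reference at matching pH and temperature, compare three things. Assess reduction by stopped-flow, or indirectly by seeing whether lowering ascorbate widens the buffer difference. Obtain initial rates from resolved early slopes. Judge lifetime from complete curves, confirming inactivation with fresh enzyme. Publish each with its buffer, and apply no universal correction.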